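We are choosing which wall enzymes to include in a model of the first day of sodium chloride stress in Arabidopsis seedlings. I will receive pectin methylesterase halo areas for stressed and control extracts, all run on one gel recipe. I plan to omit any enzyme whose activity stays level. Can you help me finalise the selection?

Those halos come from enzyme removed from the plant and assayed under shared conditions, so they report only extractable activity. This stays level after salt treatment, yet soluble pectin shows stronger de-esterification signals, and salt in the gel strongly raises measured activity. Stimulation of existing enzyme in the seedling is one unproven explanation.

Ask for one control extract to be run with and without 100 mM added NaCl. Also request dot blots of both groups' water-soluble wall pectin, using 2F4 with calcium, backed by LM18. Keep the enzyme as a candidate meanwhile.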